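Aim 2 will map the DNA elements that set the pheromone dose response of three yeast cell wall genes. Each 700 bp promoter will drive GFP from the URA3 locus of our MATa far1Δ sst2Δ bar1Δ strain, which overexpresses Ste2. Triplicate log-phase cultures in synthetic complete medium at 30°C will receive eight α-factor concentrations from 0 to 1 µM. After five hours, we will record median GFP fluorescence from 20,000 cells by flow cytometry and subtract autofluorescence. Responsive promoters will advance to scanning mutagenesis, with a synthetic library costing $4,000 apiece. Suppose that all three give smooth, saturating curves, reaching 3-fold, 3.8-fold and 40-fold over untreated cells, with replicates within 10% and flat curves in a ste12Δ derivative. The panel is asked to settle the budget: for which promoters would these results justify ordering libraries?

With replicates within 10%, even 3-fold is well clear of noise. Autofluorescence subtraction could distort a ratio if basal expression is very low, but would hardly create a saturating curve by itself. The harder question is whether more GFP per cell means more promoter activity. That reading works when treated and untreated cells have similar sizes and division rates. Pheromone can change both, and over five hours, larger or more slowly dividing cells can accumulate stable GFP without any promoter regulation.

Your far1Δ allele is the obvious reassurance, since it removes the normal G1 arrest. However, it leaves the MAP kinase pathway active and does not abolish pheromone-induced changes in shape and growth. You have also removed Sst2 desensitization and Bar1 degradation, so doses up to 1 µM will give unusually strong, sustained signaling. I would not assume those cells stay their normal size.

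Does ste12Δ settle it? Unfortunately, losing Ste12 disables the broader mating response, including the morphological changes, so both real induction and a size effect would disappear. Both could also be smooth, saturating and reproducible.

Magnitude does separate the candidates. As an illustration, a doubling of cell volume at unchanged GFP concentration would leave only 1.5-fold and 1.9-fold to explain for the weaker promoters, but 20-fold for the strongest. The weaker responses may well be real, but there is a risk of spending $8,000 looking for pheromone elements and finding only basal ones.

I would approve $4,000 now for the 40-fold promoter, with high confidence, and hold the other two as unresolved. Run them beside a constitutive promoter driving the same GFP at URA3 in this strain, comparing cells of similar scatter, and release their money only if their induction clearly exceeds that control's.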